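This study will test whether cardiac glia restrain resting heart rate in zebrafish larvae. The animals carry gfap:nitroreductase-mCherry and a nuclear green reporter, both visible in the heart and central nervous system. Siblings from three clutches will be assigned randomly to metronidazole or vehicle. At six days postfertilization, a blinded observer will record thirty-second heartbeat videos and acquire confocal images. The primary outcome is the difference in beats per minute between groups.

Treatments will be injected into the caudal vein during days 3 to 5, since immersion would also ablate central glia. We will choose the lowest effective dose empirically. Body-averaged concentration ignores the bolus reaching the heart first, and entry into neural tissue does not establish a lethal dose there. Using background-corrected mCherry, we will report 1 − treated mean / vehicle mean for heart and retina. Attributing rate changes to cardiac glia will require cardiac depletion and a retinal confidence interval excluding important loss. Because sparing is only lightly documented, we will also examine the brain.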